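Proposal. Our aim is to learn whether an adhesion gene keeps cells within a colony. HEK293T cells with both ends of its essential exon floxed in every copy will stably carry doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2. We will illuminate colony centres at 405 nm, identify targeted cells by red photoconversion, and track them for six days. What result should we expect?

Review. Your marker reports that the trigger was received, whereas the effect requires two releases from the same molecule. Wherever release is incomplete, such a marker can be bright while hardly anything is fully freed.

Here, red cells may never delete the exon. They would stay put, and you would wrongly judge the gene dispensable. This flanked layout can photoconvert without recombining, possibly because both PhoCl sites must separate, although missing N-terminal Cre residues are another candidate.

Substitute full-length Cre with a free N-terminus, one PhoCl and two tandem ERT2 domains, so that one cleavage suffices. Limit its remaining leak with a 24-hour doxycycline pulse, titrated from 2-10 nM and washed out just before illumination. Confirm deletion against doxycycline-only colonies before interpreting any movement.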